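Two fluorescent colours can reveal how many viral genomes begin replicating in a plant cell: more founders mean more cells showing both. But unequal colour shares also make such cells rare, and a formula that insists on equality returns too low a count.

Microbiologists extract isotope constants from cultures incubated in labelled water. These "constants" can change with label strength despite good fits, probably because the model misses some oxygen swapping between nitrite and water. Each estimate inherits a mistake made elsewhere in its model.

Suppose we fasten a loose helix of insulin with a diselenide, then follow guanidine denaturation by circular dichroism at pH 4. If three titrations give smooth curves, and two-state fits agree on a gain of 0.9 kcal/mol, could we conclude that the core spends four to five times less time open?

All three fits share an untested premise, that the molecule unfolds in one piece. That premise is our equal colour share, separate helix melting is our missed process, and the energy is the estimate exposed to both. Overlapping transitions probably blend into one curve, so the core would get credit for the helix's improvement every time.

We could not. Fastening a labile helix can yield a fitted gain far above the global one; the scant evidence suggests core hydrogen exchange may slow only about 1.3-fold. Measure it in both proteins at matching times, to about 5%, and base the claim on the slowest amides. Check amides near the fastening early, for larger changes.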